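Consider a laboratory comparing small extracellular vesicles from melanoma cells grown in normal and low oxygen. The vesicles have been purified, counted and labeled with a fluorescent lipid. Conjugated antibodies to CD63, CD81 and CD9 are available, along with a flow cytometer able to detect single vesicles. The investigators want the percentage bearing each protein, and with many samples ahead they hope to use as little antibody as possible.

The obvious economy is a smaller reaction at the same antibody concentration. With vesicle number fixed, however, going from 100 to 25 µL can reduce measured CD63 positivity about fourfold without affecting CD81 or CD9. Doubling the concentration may not repair the loss, so a flat titration can be misleading. Glycosylation may restrict access to CD63, but the mechanism remains uncertain. Each antibody therefore needs its own optimization.

Begin with 10^7 vesicles. Use 10 µg/mL anti-CD63 in 100 µL, 5 µg/mL anti-CD81 in 25 µL, and 2.5 µg/mL anti-CD9 in 25 µL. Multiplying µg/mL by µL gives nanograms, here 1,000, 125 and 62.5. Incubate with mixing for 45 minutes at room temperature, protected from light.

Next comes the decisive step. Test concentrations from 2.5 to 20 µg/mL against inputs from 2.5 × 10^6 to 10^7 vesicles, at both 25 and 100 µL. Set gates with an isotype at each concentration, as background may grow with dose. Select the least expensive condition at which the percentage is not increased by more antibody, more volume or fewer vesicles. Intensity is no substitute, because it may not register the difference. A volume-sensitive stain can sometimes be made cheaper by scaling down vesicles and volume together, subject to agreement with the larger reaction.

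Clear unbound antibody with a 300 kDa filter. Alternatively, fix the stained vesicles in 4% paraformaldehyde for 30 minutes and wash at 500 × g for 20 minutes, counting before and after because this speed is unusually low. Fixation before staining can depress CD63 and inflate CD9.

During acquisition, trigger on the lipid fluorescence, hold aborts under 5%, and check that counts track dilution. Positives should vanish in detergent and be scarce with antibody alone.

The starting amounts rest on one melanoma line with CD63-BV421, CD81-APC and CD9-PE, and need rechecking with other materials. They are not established for bead capture. Overnight staining and volumes beyond 100 µL are untested, so even the larger reaction may miss some CD63.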